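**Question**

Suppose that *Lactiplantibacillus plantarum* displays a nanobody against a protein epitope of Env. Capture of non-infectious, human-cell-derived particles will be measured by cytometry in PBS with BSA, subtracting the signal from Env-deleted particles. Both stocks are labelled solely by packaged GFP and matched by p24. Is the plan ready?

**Model answer**

Free dye staining the bacteria is no concern, since none is used.

However, the sole baseline has a different surface from the test material, and any extra stickiness will be deducted from the true effect. Disinfection reactors show the pattern: uncoated plastic can remove more bacteria, probably by adhesion, than coated plastic does in darkness, making light-driven killing seem weaker. Here, adherent control particles would disguise a working nanobody.

On *Lactobacillus rhamnosus*, Env-deleted particles exaggerate background, probably through lectins binding producer-cell glycoproteins, and 50 mM methyl-α-D-mannopyranoside relieves this without harming capture. The present species needs its own check. Test both stocks on display and empty-vector cells, with and without that sugar. Adopt it if Env-deleted binding falls and capture stays steady; otherwise titrate it or try other competitors. Subtract the empty-vector signal obtained with Env-bearing particles.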